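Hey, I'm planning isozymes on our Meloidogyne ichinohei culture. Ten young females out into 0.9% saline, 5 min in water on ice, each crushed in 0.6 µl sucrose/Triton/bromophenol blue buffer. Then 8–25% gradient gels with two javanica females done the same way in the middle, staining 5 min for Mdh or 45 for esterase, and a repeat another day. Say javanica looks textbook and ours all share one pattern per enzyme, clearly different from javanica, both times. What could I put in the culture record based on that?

Your handling looks gentle enough for both enzymes. Saline protects the females during dissection, and the brief cold water step removes salt that would distort migration, with little leakage from intact animals. Sucrose adds density, Triton releases enzymes without normally denaturing them, and bromophenol blue runs ahead. The tiny drop could dry during crushing, but that should give erratic lanes.

Could extraction or the run broaden the Mdh bands into a false characteristic? Textbook javanica on the same gel argues strongly against a general fault. Something peculiar to your females, such as overloading or adhering root tissue, could escape that control, but is unlikely to produce identical, distinct patterns for both enzymes across ten females and two days.

You can record that the culture has reproducible esterase and Mdh phenotypes, uniform among the females tested and distinct from M. javanica (Est J3, Mdh N1), with no mixture detected. Include band numbers, mobilities relative to javanica, any consistently broad band, the host, gel conditions and photographs. Describe these as the phenotypes of your M. ichinohei culture, with the species name resting on its original identification. The sample doesn't exclude a rare contaminant or show that the patterns are unique to the species.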